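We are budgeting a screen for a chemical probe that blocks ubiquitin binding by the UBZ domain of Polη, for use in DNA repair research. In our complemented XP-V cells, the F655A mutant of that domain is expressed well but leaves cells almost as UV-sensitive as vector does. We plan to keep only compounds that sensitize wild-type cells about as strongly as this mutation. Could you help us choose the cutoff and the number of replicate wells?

Before choosing a cutoff, measure rescue by Polη 1–511 carrying a C-terminal nuclear localization signal. It has no UBZ, yet it can protect far better than UBZ point mutants, which may fail to build up on chromatin. A compound that simply blocks binding might never match F655A, so your rule could discard good probes.

Run both proteins at similar expression beside wild type, vector and a full-length PIP2 mutant, which controls for the deleted PCNA-binding box. Blot their chromatin fractions with and without UV. If F655A is depleted there and rescues worse than the truncation, plan around (PIP2 mutant − truncation)/(wild type − vector), where each term is the dose leaving 37% survival. Expect only part of the full assay window, and set the cutoff and replication from that effect and your plate noise.

Also test the truncation with PIP1 and PIP3 mutated against the full-length triple PIP mutant. A wider gap would suggest that PCNA contacts will cushion your probe's effect.

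Keep the cutoff provisional, since the truncation sheds other partner sites and may escape normal regulation.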